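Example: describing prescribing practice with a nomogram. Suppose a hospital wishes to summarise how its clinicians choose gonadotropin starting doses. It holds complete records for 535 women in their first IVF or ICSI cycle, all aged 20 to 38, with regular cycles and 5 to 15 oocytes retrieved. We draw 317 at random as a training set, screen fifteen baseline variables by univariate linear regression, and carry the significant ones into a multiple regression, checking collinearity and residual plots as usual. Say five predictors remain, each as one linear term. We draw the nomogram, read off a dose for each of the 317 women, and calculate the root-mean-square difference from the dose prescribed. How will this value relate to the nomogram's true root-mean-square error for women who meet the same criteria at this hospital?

The main difference between your 317 women and other eligible women is that their doses helped choose the predictors and set the coefficients. Any chance patterns the model absorbs will flatter its training error, and that bias does not cancel on averaging. Its size, though, depends on the number of parameters relative to patients. With five slopes and an intercept, training mean squared error falls below the underlying residual variance by roughly 6/317, while error in new patients exceeds it by about the same fraction. That makes a gap of about 4% in squared error, or 2% in root-mean-square error.

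Screening adds some optimism because you considered fifteen variables. Even charging the model for all fifteen gives a gap of only about 5%, and the real cost is probably smaller, since clinicians dose on strong signals such as age, ovarian reserve and weight, which would be selected in most samples. For comparison, sampling uncertainty in a root-mean-square error from 317 women is roughly 4%, or somewhat more with heavy-tailed residuals.

The restriction to 5 to 15 oocytes could matter if you applied the nomogram to all new patients, since yield is known only after dosing. Here, however, your target population meets the same criteria at the same hospital, and the training set was drawn at random. The outcome is the prescribed dose on both sides, so differences among clinicians, rounded doses and any curvature missed by the linear terms contribute similarly to both errors.

Your value should therefore be close to the true root-mean-square error, with an expected underestimate of roughly 2 to 5%. A calculated 30 IU, for example, would suggest a true error of about 31 IU, give or take 2 to 3 IU. The remaining 218 women should give a similar figure, which could even be slightly lower by chance.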